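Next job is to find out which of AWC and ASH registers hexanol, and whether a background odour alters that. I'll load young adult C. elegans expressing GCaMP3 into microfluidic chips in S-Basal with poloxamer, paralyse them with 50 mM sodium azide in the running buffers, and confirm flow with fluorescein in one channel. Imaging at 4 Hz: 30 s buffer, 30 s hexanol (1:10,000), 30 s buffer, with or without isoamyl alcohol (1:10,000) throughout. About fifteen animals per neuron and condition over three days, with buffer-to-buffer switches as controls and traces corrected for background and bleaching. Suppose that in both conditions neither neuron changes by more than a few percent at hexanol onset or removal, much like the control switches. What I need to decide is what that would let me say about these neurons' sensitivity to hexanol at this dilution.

I start by picturing the worm from the moment it enters the chip. It sits in 50 mM azide through loading, positioning and the whole recording. Azide blocks cytochrome c oxidase, so the animal stops moving because its energy supply is failing, and its neurons are poisoned along with its muscles. Within minutes I would expect ATP to fall, ion pumps to falter, resting calcium to drift and the cytoplasm to acidify, which also dims GCaMP3. AWC needs continuing cGMP production and a maintained resting state to show its calcium fall at odour onset and rise at removal. ASH likewise needs working G protein signalling and ion gradients.

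Could that be enough to flatten the traces? I think so, because this is a fully immobilising dose, continuously supplied, with no chance of recovery. By the time hexanol arrives, the neurons are probably badly impaired. Fluorescein only tells me that the streams switched, and buffer controls would look equally flat in healthy or poisoned cells.

I also wonder whether poloxamer could trap the odorant. It would need to remove most of the free hexanol, and at the usual low surfactant levels that is unlikely for a small, fairly soluble alcohol present at roughly 0.8 mM.

So I could say nothing about either neuron's sensitivity to hexanol, or about the effect of the background odour. The likeliest reading is that azide suppressed the responses. I would repeat without it, using the chip's physical restraint and, if needed, about 1 mM tetramisole or levamisole, which paralyse through muscle acetylcholine receptors. In the same animals I would require a positive control: isoamyl alcohol removal for AWC, and high osmolarity glycerol or copper for ASH, after letting ASH adapt to the blue light. Only if those worked would flat hexanol traces mean no detectable calcium response at 1:10,000.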